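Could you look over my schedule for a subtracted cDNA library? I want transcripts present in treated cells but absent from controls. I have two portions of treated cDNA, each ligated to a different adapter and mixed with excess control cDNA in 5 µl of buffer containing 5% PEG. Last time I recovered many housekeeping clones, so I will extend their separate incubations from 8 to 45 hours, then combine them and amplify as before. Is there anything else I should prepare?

Your PEG stays at 5% throughout. After 45 hours, annealing has nearly stalled, so simply combining the tubes may form too few hybrids bearing both adapters to give any library.

Keep the long incubation, but pool without denaturing and add 2.5 µl of 55% PEG to the 10 µl, reaching 15%. This crowding restarts annealing. Hybridize another 24 hours at 68 °C, dilute, fill in and amplify. Otherwise, stay at 8 hours. Failure can begin around 18 hours, though that limit varies, so pilot several durations with and without added PEG.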